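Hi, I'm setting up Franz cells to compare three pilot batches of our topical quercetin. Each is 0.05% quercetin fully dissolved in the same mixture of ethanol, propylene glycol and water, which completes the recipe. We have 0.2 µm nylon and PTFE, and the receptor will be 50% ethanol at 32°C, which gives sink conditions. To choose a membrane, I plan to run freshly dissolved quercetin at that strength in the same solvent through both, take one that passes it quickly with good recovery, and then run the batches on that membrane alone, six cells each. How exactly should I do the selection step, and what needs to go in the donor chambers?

What matters first is whether fresh solution can stand in for your batches. It might not if the product held quercetin in particles, micelles or a gel, since a membrane could treat those differently. Yours is fully dissolved at the same strength in the same solvents, with nothing else added, so the screen should transfer well.

Nylon can adsorb polyphenols, and hydrophobic PTFE can wet poorly in water-rich mixtures. Those problems would appear as low recovery or slow passage, which is exactly what you are selecting against. Solvent will exchange between donor and receptor, but equally in the screen and the batch runs, and you have sink conditions. Quercetin can oxidize, though I expect little loss over a few hours at 32°C without alkali, and recovery would reveal it. I see no good reason to change your plan.

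For selection, soak both membranes in receptor fluid for about 30 minutes, wetting the PTFE with ethanol first if it is hydrophobic. Mount three cells of each over stirred, degassed receptor at 32°C, with no bubbles underneath. Each donor needs only fresh 0.05% quercetin in your exact ethanol, propylene glycol and water mixture, at the volume you will use for the batches, say 1 mL, covered against evaporation. Sample at about 15 and 30 minutes and 1, 2, 4 and 6 hours, replacing the volume and correcting for withdrawals. At the end, assay the remaining donor and add it to the cumulative receptor amount, aiming for roughly 90 to 110% recovery.

Choose the membrane that passes quercetin quickly and reproducibly with good recovery, then run the undiluted batches on it, six cells each. I am fairly confident that this will serve, and correctly made batches should give very similar curves.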